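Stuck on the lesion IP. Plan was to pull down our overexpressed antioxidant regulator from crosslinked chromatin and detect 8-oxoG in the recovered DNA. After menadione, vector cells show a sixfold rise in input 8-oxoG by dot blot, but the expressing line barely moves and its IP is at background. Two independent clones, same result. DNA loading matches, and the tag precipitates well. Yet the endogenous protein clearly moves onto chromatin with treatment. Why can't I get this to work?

Your overexpressed regulator is most likely preventing the lesion you're trying to recover. Both clones barely gain input 8-oxoG, so a background IP is expected, and that protection may be your result.

I'd immunoprecipitate the endogenous protein from menadione-treated vector cells, where both damage and recruitment occur. Include IgG and untreated controls, and add deferoxamine during extraction to limit artificial oxidation. Without a good antibody, use weak inducible expression or tag the endogenous locus.

Faster repair is the other possibility. Measure ROS and early input 8-oxoG: low ROS suggests prevention, while a brief lesion spike suggests repair, so crosslink earlier.

Chromatin recruitment alone doesn't establish lesion binding. If the IP stays blank despite damaged input, compare pulldowns using matched biotinylated duplexes with and without 8-oxoG.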